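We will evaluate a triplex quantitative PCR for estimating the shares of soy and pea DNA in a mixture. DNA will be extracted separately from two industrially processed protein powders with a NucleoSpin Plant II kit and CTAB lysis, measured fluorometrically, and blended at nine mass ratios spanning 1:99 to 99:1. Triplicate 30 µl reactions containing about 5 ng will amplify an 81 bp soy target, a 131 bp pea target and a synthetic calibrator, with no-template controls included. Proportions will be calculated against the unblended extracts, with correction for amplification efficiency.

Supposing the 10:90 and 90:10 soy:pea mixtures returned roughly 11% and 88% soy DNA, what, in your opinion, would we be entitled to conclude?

You could conclude that the assay recovers the DNA proportions of these two blends to within about one to two percentage points, whether soy is the minor or the major component.

Processing can fragment DNA, which would penalise the 131 bp pea target more than the 81 bp soy target. However, each blend is measured against the very extracts from which it was made. If only half the pea targets were amplifiable, that would hold in both blend and reference, and the factor would cancel. Carried-over inhibitors would need to affect the blends differently from the references, which is unlikely to matter much with only 5 ng of column-purified DNA in 30 µl and correction for efficiency. Obtaining 11% and 88% also shows that neither effect is appreciably distorting these two mixtures.

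Errors of this size are compatible with ordinary qPCR scatter. Report them with the triplicate spread as good agreement for DNA mass share in these extracts, and let the other seven ratios establish the full working range.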